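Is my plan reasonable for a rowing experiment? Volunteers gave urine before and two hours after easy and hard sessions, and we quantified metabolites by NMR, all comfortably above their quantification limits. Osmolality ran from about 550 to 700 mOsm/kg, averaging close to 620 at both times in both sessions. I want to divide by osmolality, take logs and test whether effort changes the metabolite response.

Yes, go ahead. This division misleads when urine is more dilute at one time or under one treatment, as can happen after heavy drinking. A value that does not dilute, such as noise or an imputed constant, then acquires a false rise, so raw concentrations need screening first. Your osmolality is essentially the same across times and sessions, so the denominator cannot manufacture such a difference, and your metabolites are measurable throughout. Divide µmol/L by mOsm/kg, take logarithms, and fit your model of time and effort, accounting for repeated samples from each rower.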